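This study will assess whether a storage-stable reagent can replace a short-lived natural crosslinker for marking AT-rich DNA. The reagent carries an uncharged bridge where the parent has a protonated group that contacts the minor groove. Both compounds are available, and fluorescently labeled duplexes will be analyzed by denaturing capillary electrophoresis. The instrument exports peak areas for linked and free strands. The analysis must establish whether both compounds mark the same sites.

Use agreement in site ranking, including sites the parent rejects, as the primary endpoint. Native-site yield alone would confuse lost reactivity with reversed preference. The protonated group plausibly both favors AT pairs and excludes GC pairs, so its removal could put GC sites well ahead.

Both compounds will be run, at matched pH where feasible, on single-site duplexes with one or two GC replacements at central, reacting and flanking positions. Yield will equal linked peak area divided by linked plus free peak area. Each compound's exposure will be set below saturation on whichever duplex it crosslinks best. Ranks will be assigned separately for each compound because effective doses differ.

Heat depurination, piperidine cleavage and fragment mass spectrometry will locate adducts, including those confined to one strand. Intact mass will check composition, although it cannot resolve isomers.

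Replacement will be approved only if ranks and modified bases both agree. Reversal has little direct evidence behind it and its cause is unsettled, so the analysis will assume neither direction.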